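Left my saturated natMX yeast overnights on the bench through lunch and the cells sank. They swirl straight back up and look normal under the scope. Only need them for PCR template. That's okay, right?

Yes, that's fine. Yeast settle whenever the shaking stops, and a few hours at room temperature won't harm a saturated culture or its DNA. Swirl them up and carry on.

For template, I'd use a quick lithium acetate and SDS prep, which takes about 20 minutes:

- Spin down 100 to 200 µL of culture and remove the medium.
- Resuspend in 100 µL of 200 mM lithium acetate with 1% SDS, and heat at 70°C for 5 minutes.
- Add 300 µL of absolute ethanol, vortex, and spin at about 15,000 g for 3 minutes.
- Wash the pellet with 70% ethanol and let it dry briefly, since leftover SDS or ethanol inhibits PCR.
- Resuspend in 100 µL of water or TE, spin out the debris for 15 seconds, and use 1 µL of supernatant in a 20 to 25 µL reaction.

If you only need a quick yes or no on a product under about 1 kb, you can instead heat a barely visible pellet in 30 µL of 20 mM NaOH at 95°C for 10 minutes, spin, and use 1 µL. For products of several kilobases, or DNA you want to keep long term, a yeast genomic DNA kit is more dependable.

If you're confirming the natMX integration, pair a primer outside each homology arm with one inside the cassette, and run the parent alongside. The nat coding sequence is GC-rich, so add 3 to 5% DMSO or use your polymerase's GC buffer if the product runs through it. Should a band be weak, try a tenfold dilution of template first, as it's easy to overload from a saturated culture.

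If you won't get to it today, the cultures can sit in the fridge for a few days, or you can freeze pellets at −20°C. Keep a little live culture back so you can make glycerol stocks of the right clones.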